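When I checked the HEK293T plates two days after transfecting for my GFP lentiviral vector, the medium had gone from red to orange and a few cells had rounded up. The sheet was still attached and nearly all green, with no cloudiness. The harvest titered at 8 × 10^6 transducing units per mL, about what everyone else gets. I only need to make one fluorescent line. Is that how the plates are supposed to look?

Yes, that is how healthy producer plates look at 48 hours. A dense HEK293T culture acidifies its medium to orange, and a little rounding is expected from transfection and VSV-G expression. With an attached green sheet and a normal titer, there is nothing to fix.

You have plenty for one line. Seed about 100,000 target cells per well in a six-well plate and try 5, 15 and 50 µL of virus, with 8 µg/mL polybrene if they tolerate it. Change the medium the next day and check GFP at 72 hours. Sort or select a well that is about 20 to 30% green if you want mostly single integrations.

Freeze the remaining virus at −80 °C in single-use aliquots, since each thaw costs some titer.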